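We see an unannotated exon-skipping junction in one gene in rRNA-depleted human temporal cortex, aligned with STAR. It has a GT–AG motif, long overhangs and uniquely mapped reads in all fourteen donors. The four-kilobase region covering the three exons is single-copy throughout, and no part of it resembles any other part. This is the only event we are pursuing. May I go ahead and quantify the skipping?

The usual approach trusts motif, overhang and recurrence, and its flaw is that introns invented between nearby similar repeats can satisfy all three, especially in depleted brain libraries. Such cases need screening for flank similarity and genomic copy number. Your region, however, is single-copy with no internal similarity, so STAR has no second copy to jump to. Go ahead as usual. For each donor, average the counts of the two inclusion junctions, and divide the skipping count by the sum of that average and the skipping count. Confirm the isoform by RT-PCR.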